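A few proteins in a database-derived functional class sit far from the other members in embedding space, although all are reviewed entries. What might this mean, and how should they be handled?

Most likely they are real members from a different family. Functional classes often include unrelated folds, whereas embeddings mainly reflect sequence and structural similarity. Reviewed status also doesn't mean that every annotation was tested experimentally.

Start by tabulating each outlier's length, organism, InterPro domains and annotation evidence, then inspect its ten nearest neighbours across the whole dataset by cosine similarity. That usually separates these explanations:

1. A different family or distant lineage performs the same function. Expect different domains or taxonomy with good experimental support, and keep these proteins.
2. Extra domains, long disordered regions or membrane segments dominate the mean-pooled vector. Embed just the relevant domain and see whether it rejoins the class.
3. The label is misleading, as with accessory subunits, inactive homologues or functions transferred by similarity. Check the cited paper and catalytic residues, and relabel or remove entries that fail your class definition. If the class came from a Gene Ontology term and its descendants, a faulty link between terms can also bring in correctly annotated proteins. Trace each outlier's directly annotated term up to your class term and exclude any branch that doesn't fit your definition, keeping proteins that qualify through another term.
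4. The input is a fragment or was truncated during embedding. Compare it with the canonical sequence and rerun it.

Confirm the distances in the original embedding space, because UMAP and t-SNE can exaggerate separation. For unresolved cases, try a Foldseek search with the predicted structure, then flag them and run your analysis with and without them. Avoid removing proteins on distance alone, since that can make a classifier look better than it is.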